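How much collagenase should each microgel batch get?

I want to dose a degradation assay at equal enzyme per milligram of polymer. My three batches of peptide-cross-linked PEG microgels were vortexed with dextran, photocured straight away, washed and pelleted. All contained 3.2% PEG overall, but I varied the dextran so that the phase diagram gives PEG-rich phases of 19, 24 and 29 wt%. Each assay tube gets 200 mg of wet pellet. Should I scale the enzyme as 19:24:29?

Best answer: Expect to need roughly equal doses. Those three numbers describe equilibrium, but vortexing apparently blends the phases in part, and immediate curing captures that state. Pellet polymer content then follows overall PEG roughly linearly, and yours is identical throughout. Scaling by the endpoints would probably overdose the last batch by about half.

The evidence is limited, so check washed, swollen, identically packed pellets by thermogravimetry. Divide the mass lost at about 350–425 °C by the wet mass, multiply by 200 mg, and dose against that polymer mass.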